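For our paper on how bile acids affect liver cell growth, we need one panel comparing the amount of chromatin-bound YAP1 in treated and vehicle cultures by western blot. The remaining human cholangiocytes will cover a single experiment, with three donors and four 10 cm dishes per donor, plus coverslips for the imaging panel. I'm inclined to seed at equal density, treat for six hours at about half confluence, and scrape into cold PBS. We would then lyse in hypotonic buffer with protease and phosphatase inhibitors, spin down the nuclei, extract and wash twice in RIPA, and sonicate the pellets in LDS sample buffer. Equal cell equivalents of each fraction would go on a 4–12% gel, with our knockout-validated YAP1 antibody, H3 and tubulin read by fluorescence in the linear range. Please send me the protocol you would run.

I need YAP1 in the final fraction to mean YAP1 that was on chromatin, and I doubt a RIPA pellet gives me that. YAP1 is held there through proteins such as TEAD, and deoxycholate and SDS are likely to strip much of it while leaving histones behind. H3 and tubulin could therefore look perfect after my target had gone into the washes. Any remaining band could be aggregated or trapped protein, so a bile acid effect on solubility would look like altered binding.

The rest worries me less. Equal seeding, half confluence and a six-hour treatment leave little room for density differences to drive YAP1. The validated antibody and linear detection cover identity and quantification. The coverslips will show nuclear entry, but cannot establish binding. With no repeat possible, I should ask at which step bound YAP1 could first escape. That is lysis itself, and no later digestion can recover it, so I would crosslink first. Losses vary between labs, and I would check ours by leaving one dish of each donor's treated and vehicle pairs uncrosslinked.

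The others would be rinsed, given 6 mL of 1 mM DSP in PBS for 30 minutes at room temperature, and quenched for 15 minutes with 180 µL of 1 M Tris pH 8.0. All would then be rinsed and fractionated as proposed, without reductant. Because pellets can contain aggregates, I would briefly sonicate them, digest with micrococcal nuclease and 2 mM CaCl2 for 30 minutes at 37°C, and spin at 20,000 g for 30 minutes.

After heating in LDS with DTT at 70°C for ten minutes, I would blot equal cell equivalents of every fraction. The panel would show released YAP1 from crosslinked dishes, paired by donor, with the trend checked against imaging.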